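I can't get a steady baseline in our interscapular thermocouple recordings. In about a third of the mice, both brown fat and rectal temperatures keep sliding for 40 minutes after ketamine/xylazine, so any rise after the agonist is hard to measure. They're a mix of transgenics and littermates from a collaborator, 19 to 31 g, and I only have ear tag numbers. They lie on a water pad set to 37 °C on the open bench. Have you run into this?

This is a common problem with ketamine/xylazine, and the likeliest cause is that the mice are losing heat faster than the pad supplies it. The anesthetic impairs thermoregulation, xylazine cuts sympathetic drive to brown fat, and a pad set to 37 °C is often several degrees cooler at its surface. With their backs exposed to room air, the smallest mice will cool fastest.

Keep them warm from the moment of injection, then record inside a ventilated box or under a cover with the air at about 30 to 32 °C. Measure the pad surface under the mouse and adjust it until rectal temperature settles at 36.5 to 37 °C. Then leave the heating fixed, because a feedback controller will turn down as the mouse warms and mask the response. Avoid lamps, which heat the interscapular probe directly. Inject once both traces drift less than about 0.1 °C over five to ten minutes.

The next suspect is anesthetic depth. If the sliders breathe more slowly or had top-ups, dose by that day's weight from a dilution you can measure accurately, and consider less xylazine. Wet fur and an open incision also lose heat, so go easy on alcohol and close the skin over the probe. A slipping probe is unlikely, since both temperatures fall.

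The quickest check is to plot existing baseline slopes against body weight, then against dose and date. If the light mice are the sliders, heat loss is your answer. Also send the tags and slopes to your collaborator to check against genotype and sex, which keeps you blind. The transgenics may be smaller or worse at defending their temperature, so dropping unstable mice could discard the phenotype.

Report brown fat minus rectal temperature alongside both traces, as this removes much of the shared drift and may rescue existing recordings. If enclosed mice still slide, ask your vet about switching to pentobarbital.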